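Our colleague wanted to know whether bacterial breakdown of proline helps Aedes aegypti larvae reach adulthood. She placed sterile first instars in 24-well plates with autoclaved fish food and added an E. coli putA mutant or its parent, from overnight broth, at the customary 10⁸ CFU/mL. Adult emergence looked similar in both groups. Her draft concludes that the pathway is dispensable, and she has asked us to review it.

The conclusion is premature. So many cells may bring enough ready-made nutrients to conceal a defect, however often she repeats the assay. Such masking is untested for proline breakdown, but she can check. She should compare washed mutant and parent cells at 10³ alongside 10⁸ CFU/mL, verifying that the parent supports development at both. The small inoculum must grow on the larval diet. She should also count viable bacteria in water and fourth instars. A loss of adults confined to the low dose, with normal counts, would indicate a hidden metabolic contribution.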